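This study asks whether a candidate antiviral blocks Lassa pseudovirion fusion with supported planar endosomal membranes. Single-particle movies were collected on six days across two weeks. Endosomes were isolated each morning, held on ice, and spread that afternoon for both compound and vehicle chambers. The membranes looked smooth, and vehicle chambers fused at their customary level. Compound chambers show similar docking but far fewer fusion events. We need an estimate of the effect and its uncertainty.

Docking without fusion can be a storage artifact when membranes are made from endosomes frozen at −80 °C, which is why stocks needed for several days belong at 4 °C. Here, every preparation went from isolation to measurement within a day, unfrozen, and supported fusion in its vehicle chambers. Freezing damage is therefore excluded, and the standard paired analysis will be used.

1. For each chamber, we will calculate efficiency as fused particles divided by docked particles.
2. For each day, we will calculate inhibition as 1 − (compound efficiency / vehicle efficiency).
3. We will report all six daily values, their mean and a 95% confidence interval, treating the isolation as the unit of replication.
4. We will report docking per unit area separately, to distinguish effects on attachment from effects on fusion.

No storage adjustment or additional storage control is needed. A consistent reduction in efficiency with preserved docking will be interpreted as inhibition by the compound at a step after attachment.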